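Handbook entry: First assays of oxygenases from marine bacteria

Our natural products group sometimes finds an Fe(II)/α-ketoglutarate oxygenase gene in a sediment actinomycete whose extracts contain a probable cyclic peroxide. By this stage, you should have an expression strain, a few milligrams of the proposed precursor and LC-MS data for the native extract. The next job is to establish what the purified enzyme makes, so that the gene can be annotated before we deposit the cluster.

The essential rule is to leave iron out of the first reaction. Excess Fe(II) can split a peroxide bond, and ascorbate keeps regenerating the Fe(II). The rearranged compound weighs exactly what you expect and may be stable enough to give convincing spectra.

1. Keep chelators out of all purification buffers, because the assay depends on copurified metal.
2. Mix 50 mM Tris-HCl (pH 7.5), 250 µM precursor, 2.5 mM α-ketoglutarate, 4 mM ascorbate and about 10 µM protein. Allow 2.5 hours at 30 °C, taking earlier aliquots to catch transient products.
3. Prepare a matching reaction with 100 µM FeSO₄ to reveal what supplementation changes.
4. Include a 1 mM EDTA control and one without α-ketoglutarate to examine cofactor requirements. Bound iron sometimes resists EDTA, so surviving activity does not prove that metal is unnecessary.
5. Stop reactions with plain methanol, since acid can also cause rearrangement. An EDTA quench cannot repair earlier damage.
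6. Overlay chromatograms at each candidate mass, including +31.990 and +47.985 Da. When iron swaps one peak for another of equal mass, treat the newcomer as a possible artifact. A mutant blocked at the next step, if available, supplies an independent reference.
7. If nothing forms without iron, the protein may have lost its metal. Load and desalt it, or add up to about one equivalent. Judge by which product forms, since faster substrate loss can mislead.
8. Scale up whichever condition protects the product. When both give identical products, routine iron addition is fine.
9. Challenge a small portion with Fe(II) and ascorbate alone and watch for the isomer. Evidence from enzyme assays is sparse, so verify the effect for your compound.
10. Pair NMR with Pd/C hydrogenolysis, because spectra reveal an O–O bond only indirectly. Cleavage should add 2.016 Da, but some diols rearrange and some peroxides yield unusable mixtures.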